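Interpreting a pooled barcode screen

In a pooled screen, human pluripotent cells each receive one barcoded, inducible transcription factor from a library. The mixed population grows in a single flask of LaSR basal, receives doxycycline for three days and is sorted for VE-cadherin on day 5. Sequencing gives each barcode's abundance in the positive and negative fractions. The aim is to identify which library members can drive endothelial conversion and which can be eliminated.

Sharing a flask does not make the comparison fair, because factors differ in the conditions they need. A barcode becomes enriched only if its cells convert. LaSR basal can cost ETV2 about two thirds of the conversion it achieves in plain DMEM/F12, and omitting a sparse passage can cost SOX17 around nine tenths of its VE-cadherin positivity. Deeper sequencing cannot recover conversion that never happened.

Divide the library among LaSR basal, mTeSR and plain DMEM/F12, holding growth factors and prior maintenance constant. For each medium, leave one culture undisturbed and dissociate another with Accutase on day 2. Reseed at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline, using enough flasks to preserve barcode coverage. Include uninduced controls, calculate enrichment within each condition, and advance factors that score reproducibly in any of them. Avoid sorting on CD31 alone, which SOX17 induces poorly without FGF2.

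Replating is little tested beyond SOX17 and may select converting cells. Check hits individually, with absolute cell counts and a second line.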